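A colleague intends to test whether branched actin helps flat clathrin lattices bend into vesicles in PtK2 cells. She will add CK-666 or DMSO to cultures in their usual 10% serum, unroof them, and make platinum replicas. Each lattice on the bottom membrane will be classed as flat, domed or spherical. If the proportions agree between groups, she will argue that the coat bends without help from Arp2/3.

Bring the serum down to 0.1%. The attached cells should spend about 18 hours in DMEM with 0.1% fetal bovine serum, followed by 4 hours with 200 µM CK-666 in L-15 at that same serum level.

The draft assumes that adding the inhibitor removes the networks. At 2–10% serum they can remain abundant, so equal shape distributions might simply mean that branched actin was available in both groups. With the revised treatment, PtK2 cells show strong though incomplete inhibition. Most bottom-membrane lattices lack branched actin, flat ones grow larger and more frequent, and curved ones become scarce.

Her vehicle group must be starved just as long. Flat lattices also enlarge in low serum with DMSO, though far less than with the drug, and that contribution should not be credited to CK-666.

The replicas already offer the necessary check. Alongside each lattice's shape, she should note whether it touches branched actin, leaving unbranched filaments out of the tally. Frequent surviving branches would make a negative result inconclusive. I recommend going ahead with these revisions.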